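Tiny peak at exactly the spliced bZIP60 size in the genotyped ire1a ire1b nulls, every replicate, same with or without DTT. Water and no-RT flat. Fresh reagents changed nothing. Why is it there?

Most likely it's made during PCR. Unspliced bZIP60 template can give a small, reproducible peak at the spliced size, probably because of the double hairpin at the splice site. That would ignore DTT and leave both blanks flat, since neither contains amplifiable template.

The quickest test is to amplify genomic DNA alongside the mutant, with identical primers and cycling and similar unspliced input. It contains no spliced molecules, so a comparable peak implicates PCR. Fewer cycles, 3 to 5% DMSO or a shifted primer pair may reduce it.

If genomic DNA is clean, consider these:

- RT can skip across structured RNA, which you can test with unspliced in vitro transcript. Denature RNA and primer at 65°C for 5 minutes, then use a thermostable RT at 55 to 60°C. The peak should shrink.
- Trace wild-type RNA in the preps would also survive fresh reagents. Extract new, separately grown mutants on their own.
- For a coincident off-target product, use amplicon sequencing. An imprecise junction or another gene means artefact, whereas the exact junction points towards contaminating or truly spliced RNA.

Residual IRE1 activity is unlikely, since it should rise with DTT.

If it persists, run genomic DNA and mutant replicates every time and set your detection threshold at the background mean plus three standard deviations. Subtract the background from wild-type samples too, as it can be the entire signal in unstressed plants. Report anything below threshold as no splicing detected above background.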